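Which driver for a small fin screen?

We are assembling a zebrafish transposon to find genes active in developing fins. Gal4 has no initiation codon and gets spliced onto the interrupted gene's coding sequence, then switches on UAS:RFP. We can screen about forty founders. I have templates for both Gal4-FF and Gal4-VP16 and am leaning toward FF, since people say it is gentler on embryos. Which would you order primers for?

Best answer: Order them for VP16. Its bad reputation comes from overexpression, and fish carrying it as a trap fusion have shown no obvious harm. Your bigger risk is forty founders and no lines, since FF, fused to another protein and expressed at native levels, probably leaves the reporter below detection. This has little testing across backbones, so if FF still tempts you, build both. Inject 25 pg of each plasmid separately with 25 pg of transposase mRNA, and image three days later without changing settings. If FF is visibly fainter, drop it before raising anything.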